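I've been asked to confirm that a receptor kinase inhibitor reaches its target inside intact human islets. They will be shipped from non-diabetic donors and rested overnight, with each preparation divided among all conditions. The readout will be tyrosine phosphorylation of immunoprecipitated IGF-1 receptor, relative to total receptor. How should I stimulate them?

Donor variation would be most people's concern, but each donor supplies every condition.

I am, though, demanding a response from recently disturbed tissue, and stress can dampen normal signalling. Shipped human islets can resist insulin and IGF-1, partly through mTOR/S6K1 feedback, possibly brought on by handling. Labs report mixed results, so for an Akt readout I would check IGF-1 with and without mTOR-damping MSDC-0160 for 90 minutes.

But that feedback acts on IRS proteins, between the receptor and Akt, and misleads only when the measurement lies beyond the break. I am measuring the receptor phosphorylating itself. These islets could have a silent Akt response and still answer my question.

I'll use ligand alone, giving a brief pulse of 100 ng/mL IGF-1 after pretreatment with inhibitor or vehicle, alongside an unstimulated sample. Then I'll lyse cold with phosphatase inhibitors and see whether the drug prevents the rise in receptor phosphorylation.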